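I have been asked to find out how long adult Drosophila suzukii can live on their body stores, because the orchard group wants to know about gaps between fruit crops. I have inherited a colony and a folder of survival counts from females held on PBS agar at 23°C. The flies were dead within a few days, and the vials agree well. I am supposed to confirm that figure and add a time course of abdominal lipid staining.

Before I repeat anything, I need to know whether death marks the end of the stores. PBS provides mostly sodium chloride and no trace metals, so these flies lost more than calories. D. melanogaster can die on it days earlier than its reserves require. Agreement between vials cannot reassure me, since they all share the medium.

I will therefore remove the nutrients but keep the mineral base of the holidic, or chemically defined, diet. For one litre, after checking the amounts against the published formula, I will do this:

1. Autoclave 20 g agar in about 850 mL purified water, and cool it to about 60°C.
2. Add 100 mL sterile buffer containing 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃.
3. From separate stocks, add 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O.
4. Bring it to volume and pour, leaving out sugars, amino acids, lipids, nucleic acid precursors and vitamins.
5. House 15 mated females per vial at 65% humidity, change vials every second day, and score deaths twice daily.

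On this medium melanogaster can last up to about ten days at 29°C, though that is no median. Its oenocytes gain lipid for roughly three days and later lose it, and small droplets appear in the neighbouring fat body after about day five. To catch anything similar, I need dissection vials through at least day seven, adjusted after a pilot.

The evidence is thin, the mechanism is unsettled, and suzukii may differ. I will run PBS agar and water agar alongside. Acetic acid contributes about 10 kcal/L, so I also need mineral medium without it, at matched pH. If one calorie-free medium gives earlier deaths than another, reserves alone cannot explain them. I will assay triglyceride and glycogen near death before writing "exhausted", and report the medium, strain, sex and temperature.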